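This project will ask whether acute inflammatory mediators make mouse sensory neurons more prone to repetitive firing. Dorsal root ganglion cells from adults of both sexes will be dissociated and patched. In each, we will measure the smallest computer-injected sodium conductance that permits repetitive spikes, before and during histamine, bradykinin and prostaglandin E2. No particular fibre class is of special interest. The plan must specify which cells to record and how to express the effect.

In dissociated skin and muscle afferents from adult male rats, this threshold falls by about half to two-thirds in medium–large neurons, but by no more than a third in small ones. Defaulting to small nociceptors therefore risks missing the response. Because the pattern may not carry over to mice, a pilot will determine our choice.

We will record about eight transiently spiking cells per size class, with time-matched solvent controls. From −65 mV, we will find rheobase to within 50 pA with 0.5 s steps, then raise a virtual NaV1.3-like conductance until a 2 s rheobase step evokes more than three spikes. Voltage and rheobase will be re-established in the mediators, each at 10 µM.

The outcome will be baseline minus exposed threshold, both divided by capacitance. Cells needing no added conductance during exposure will be retained at zero.

The pilot identifies the better signal without explaining it. If neither class moves beyond drift, we will check the mediators and recording conditions. If both move similarly beyond it, either will do. Otherwise, we will adopt the class that clearly shifts more.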